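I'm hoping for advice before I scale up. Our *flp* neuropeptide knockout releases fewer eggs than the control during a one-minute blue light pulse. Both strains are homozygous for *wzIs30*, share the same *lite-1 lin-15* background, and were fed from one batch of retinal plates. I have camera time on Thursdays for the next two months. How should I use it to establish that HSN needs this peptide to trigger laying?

First, switch both groups to *wzIs30* heterozygotes. Before each session, cross males homozygous for the insertion to nontransgenic hermaphrodites of otherwise identical genotype, knockout with knockout and control with control, and test the YFP-positive daughters. A double dose of this transgene sometimes derails HSN development, and your knockout could be more sensitive than its control. More replicates would only sharpen that bias. Its size is unmeasured, so also examine the HSNs by YFP in both genotypes. A deficit that persists with normal-looking neurons is much better evidence for a signaling role.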